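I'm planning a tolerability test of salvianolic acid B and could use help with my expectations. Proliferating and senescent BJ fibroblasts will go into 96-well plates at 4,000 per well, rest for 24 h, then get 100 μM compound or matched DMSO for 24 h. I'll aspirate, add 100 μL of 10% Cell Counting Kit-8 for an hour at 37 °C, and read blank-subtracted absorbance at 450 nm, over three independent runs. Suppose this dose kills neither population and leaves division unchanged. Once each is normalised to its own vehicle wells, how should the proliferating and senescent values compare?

I'd expect the raw absorbances to differ, since proliferating cells will multiply over the 48 hours, while senescent cells are larger and may reduce more dye per cell. Dividing each population by its own vehicle wells cancels those differences, along with the DMSO effect. What wouldn't cancel is something present only in the treated wells.

Salvianolic acid B is a strongly reducing polyphenol, so I wonder about it reducing WST-8 directly. That would add absorbance and inflate whichever population has the weaker signal proportionally more. It would be a serious concern if the reagent went straight into medium containing 100 μM compound, but here the medium is aspirated first. Leaving roughly 2–3 μL behind gives at most 2–3 μM in the assay, and probably less after a day of oxidation in culture. I'd roughly estimate a few hundredths of an absorbance unit against cellular signals of several tenths or more. That could nudge the values upward, but is unlikely to separate them convincingly. Cell-free wells treated and aspirated in the same way would measure it.

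The compound could also change reducing activity per cell, since the kit reports NAD(P)H-dependent metabolism as a proxy for cell number. To alter my expectation, it would need to shift that activity by roughly 15–20%, and do so unequally to open a gap between the populations. That is possible, but nothing here points to it, particularly with a highly polar compound that enters cells poorly, is removed before the reading, and leaves survival and division unchanged.

So I expect both normalised values to be close to 100% of vehicle, with no meaningful difference between proliferating and senescent cells. Scatter of roughly 10%, or a slight upward offset from carryover, would be unsurprising, and the result would correctly indicate that both tolerate 100 μM for 24 hours.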